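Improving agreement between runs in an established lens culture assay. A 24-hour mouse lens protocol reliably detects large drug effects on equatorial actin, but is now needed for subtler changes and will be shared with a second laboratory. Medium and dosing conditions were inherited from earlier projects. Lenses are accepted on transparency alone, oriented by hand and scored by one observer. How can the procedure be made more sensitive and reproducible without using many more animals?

Start with paired lenses, fixed imaging positions and blinded measurement, which should improve sensitivity without extra animals. Rescore existing images first to learn whether variation comes mainly from scoring, animals or runs.

- Randomize one lens per mouse to drug and the other to vehicle. Analyze paired differences, with the mouse as the replicate.

- Supplement transparency with checks for capsule tears and swelling after two hours in culture, before dosing. Protein leakage into the medium can reveal hidden damage.

- Mount lenses equator down in molded agarose wells. Image three or four fields at a set depth and distance from the fulcrum, with fixed acquisition settings.

- Choose one continuous primary measure, such as fiber width or junctional to cytoplasmic actin intensity, and share the analysis script.

- Specify age, time to dissection, medium volume, BSA lot, osmolality and fixation time. Use single-use drug aliquots and matched DMSO at 0.1% or less.

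- Recheck the inherited conditions once, comparing fresh lenses with 6 and 24 hour controls. In serum-free medium, start FGF2 at 1 ng/mL and confirm with your batch. Omitting it produces extra basal protrusions, while 5 ng/mL or more can suppress normal ones and tighten packing, masking subtle effects. Check inhibitor doses too, since customary ones can damage fibers. If controls still drift, shorten the assay.

Before transfer, have both laboratories score the same images, then image the same fixed lenses, then independently test a reference drug near its half-maximal dose. This separates scoring, imaging and culture differences. Use the standard deviation of paired differences to set sample size, and if that remains too large, test fewer conditions.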